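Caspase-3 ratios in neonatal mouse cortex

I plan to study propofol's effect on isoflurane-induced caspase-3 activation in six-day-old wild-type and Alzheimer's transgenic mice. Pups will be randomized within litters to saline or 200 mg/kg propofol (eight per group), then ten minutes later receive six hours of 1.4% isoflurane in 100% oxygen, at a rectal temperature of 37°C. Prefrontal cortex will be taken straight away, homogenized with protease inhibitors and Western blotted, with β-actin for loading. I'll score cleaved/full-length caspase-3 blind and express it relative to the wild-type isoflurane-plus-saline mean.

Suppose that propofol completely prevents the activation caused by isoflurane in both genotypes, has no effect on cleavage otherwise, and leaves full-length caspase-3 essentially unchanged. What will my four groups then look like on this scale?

Let's split each ratio into normal developmental cleavage, B, and the extra caused by isoflurane, I. With full-length caspase-3 unchanged, we are dividing everything by the wild-type B + I.

Could that reference be almost entirely background? Six-day-old cortex does have ongoing apoptosis, but to hide propofol's effect, I would have to be smaller than the blot scatter, roughly 20–30% of B. This age is highly sensitive to anaesthetics, and six hours allows cleavage to develop, so immediate harvest is reasonable. Your premise also gives us induced activation in both genotypes. Background should therefore set a floor without erasing the comparison.

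As a rough illustration, if isoflurane doubles cleavage, complete protection gives 0.5, and if it quadruples cleavage, we get 0.25. Should the transgenics have the same baseline but triple their cleavage while wild types double theirs, we would see 1.5 falling to 0.5.

So we expect wild-type saline to average 1 by definition, and wild-type propofol to sit below 1 but above zero. Transgenic saline will exceed 1 if those mice have more total cleavage, which is plausible but not guaranteed. Transgenic propofol will fall to its own baseline, matching wild-type propofol only if the genotypes share that baseline. These four groups would show the reduction, while demonstrating that it is complete would require littermates of each genotype given oxygen without anaesthetic.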